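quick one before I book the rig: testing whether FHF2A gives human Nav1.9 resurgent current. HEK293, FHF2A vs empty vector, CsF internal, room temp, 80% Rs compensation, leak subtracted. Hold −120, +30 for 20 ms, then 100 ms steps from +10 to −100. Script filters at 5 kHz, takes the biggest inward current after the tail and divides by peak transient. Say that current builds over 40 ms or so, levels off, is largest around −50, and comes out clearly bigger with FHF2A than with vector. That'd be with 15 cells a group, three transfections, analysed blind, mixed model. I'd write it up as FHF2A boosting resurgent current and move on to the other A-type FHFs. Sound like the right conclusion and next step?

Following one channel through this protocol, I see it resting at −120 mV, opening at +30, and then getting only 20 ms before repolarisation. Nav1.9 gates slowly, so some channels will still be open and others inactivated. At −50 it then spends 100 ms in a range where its activation and availability can overlap substantially. It can recover, reopen and carry sustained current without ever having been blocked.

A resurgent current should rise as a blocker leaves open channels, then decay as they inactivate or close. Yours builds for about 40 ms and levels off, which looks more like relaxation towards persistent or window current. Slow Nav1.9 kinetics could stretch a real resurgent decay beyond the step, so I cannot exclude one. However, either mechanism could peak near −50, and your script would score any plateau as resurgent simply because it is the largest current after the tail.

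I worry less about the recording settings. A 5 kHz filter will not distort anything this slow, and compensated series resistance is unlikely to create it. Fluoride shifts Nav1.9 gating and enhances its persistent current during dialysis, but both groups receive it. Dividing by the transient accounts for expression, although it leaves gating changes in the ratio. If FHF2A increases availability or speeds recovery near −50, you could get exactly this reproducible difference.

I think there is a substantial risk of mislabelling enhanced persistent current, and I am fairly sure this protocol alone cannot separate the two. Before writing it up or moving to other FHFs, I would make one addition: in the same cells from both groups, interleave direct steps from −120 to the same test voltages without the +30 prepulse, running both versions long enough to see decay. If they converge on the same plateau without an extra hump after the prepulse, report increased sustained current. Reserve resurgent for a prepulse-dependent component that rises and falls.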